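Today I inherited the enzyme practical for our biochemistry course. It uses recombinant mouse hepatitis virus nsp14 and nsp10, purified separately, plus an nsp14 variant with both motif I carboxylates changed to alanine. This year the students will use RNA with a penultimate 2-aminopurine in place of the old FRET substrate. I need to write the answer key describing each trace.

I shouldn't write "inactive" before trying it. This variant reads flat by FRET, but that doesn't settle the new assay. Its SARS-CoV-2 counterpart, D90A/E92A, reportedly lags and then rises with this reporter and nsp10, yet looks dead in other labs' FRET assays and gels. Nobody knows why.

I'll run a long pilot with enzyme-free RNA, every protein singly, and each nuclease with nsp10, keeping concentrations matched. A mixture-only rise would support residual catalysis, barring wild-type carryover. A similar rise from one protein would suggest stray RNase. My key will state what I detect, with conditions and detection limit.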